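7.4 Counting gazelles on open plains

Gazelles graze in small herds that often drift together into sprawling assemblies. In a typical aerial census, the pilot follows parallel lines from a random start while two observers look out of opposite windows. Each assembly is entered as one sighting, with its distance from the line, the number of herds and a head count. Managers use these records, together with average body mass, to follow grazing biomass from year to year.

Where one assembly ends is a matter of judgment, and that judgment can change with range. Herds around the aircraft tend to be reported separately, whereas remote herds merge into one entry. The resulting shortage of small, distant sightings resembles a failure to detect them. A model with a group-size covariate may fit beautifully while compensating for animals already in the ledger.

The analysis should therefore begin with quantities that regrouping cannot alter. Add up herds and biomass within equally wide distance intervals, and plot them beside the number of sightings. Falling sightings with steady totals point to regrouping. In that case, adopt a strip transect over the steady range:

D = B/(2wL)

Here B is biomass within distance w of the line, and L is line length. Falling totals instead call for a narrower strip or a detection function, ideally fitted to single herds.

No width suits every survey, so test yours by bootstrapping lines and trying smaller values. Steady totals suggest only that detection is uniform. Unless the fraction seen is known, D remains an index.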